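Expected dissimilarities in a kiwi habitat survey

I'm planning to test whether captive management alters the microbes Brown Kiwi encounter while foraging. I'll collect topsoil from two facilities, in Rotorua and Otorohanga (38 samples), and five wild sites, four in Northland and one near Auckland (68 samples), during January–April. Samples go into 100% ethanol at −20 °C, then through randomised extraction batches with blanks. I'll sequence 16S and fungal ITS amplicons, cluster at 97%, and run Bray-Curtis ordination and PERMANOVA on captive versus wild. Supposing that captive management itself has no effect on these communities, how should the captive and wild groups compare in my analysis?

Let me follow the soil through the procedure. Ethanol preserves it, but also lyses some cells and can reduce DNA recovery. Extraction favours easily broken organisms, primers favour certain taxa, and clustering merges close relatives. Those biases apply to both groups, while randomised batches and blanks cover reagent contamination, which should be minor against abundant soil DNA. I don't see them creating much separation.

Collection does something extra, though: choosing captive or wild also chooses a region. Both facilities lie in the central North Island, while every wild site is near Auckland or farther north. Rotorua and Otorohanga have cooler winters and soils widely influenced by volcanic ash or pumice, whereas Northland has many older, strongly weathered soils. The associated differences in pH, nutrients and vegetation are major drivers of microbial composition, and limited dispersal adds further structure, especially for fungi. These effects could easily match or exceed a management effect.

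I also have only seven sites behind the 106 samples. Samples within a site will resemble each other, so permuting them freely would turn ordinary site differences into a very small p-value.

Even with no management effect, I expect clustering by site, apparent captive-wild separation and probably a significant sample-level PERMANOVA for both markers. That would not demonstrate an effect of captivity. Permuting whole sites gives only 21 allocations and still leaves region confounded. I would add comparable unmanaged soil beside each facility and wild kiwi sites in the same regions, ideally with northern facilities too, then compare within regions using site as the replicate.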